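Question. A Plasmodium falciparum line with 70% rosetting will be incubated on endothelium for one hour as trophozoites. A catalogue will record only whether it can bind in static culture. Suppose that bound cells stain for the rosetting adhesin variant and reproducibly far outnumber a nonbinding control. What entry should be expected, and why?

Model answer. The adhesive surface has competing partners, which can conceal it and lower a signal. Sugars on a cell similarly hide its Siglec-1 receptor from certain antibodies. Rosettes probably screen infected cells, and may do so here.

To change the entry, however, screening must turn a positive into a negative. A negative would call for unpurified rings cocultured overnight, since purified mature cells aggregate, followed by gravity washing of the inverted slide. Experience with that method is mixed, so its benefit would need checking.

Here binding clearly exceeds the control, and recovering missed cells could only widen the gap. The one-hour assay suffices, and the entry should be "binds".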